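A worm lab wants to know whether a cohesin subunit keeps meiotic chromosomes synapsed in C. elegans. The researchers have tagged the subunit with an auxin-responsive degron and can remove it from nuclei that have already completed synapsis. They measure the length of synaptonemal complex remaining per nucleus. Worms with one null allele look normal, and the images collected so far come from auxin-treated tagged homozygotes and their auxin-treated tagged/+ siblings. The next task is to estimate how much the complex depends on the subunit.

Suppose a fraction f of incorporated subunits is destroyed and each attachment needs n intact ones. Then (1 − f)^n of attachments survive. Null/+ worms have f = 0, whereas treated tagged/+ worms may approach one half. This model is unproven, but shows how those siblings could be damaged too, shrinking your estimate.

Score them as a partial-loss group. For each genotype, calculate loss as the length in auxin-treated worms lacking the degrader's TIR1 component minus the length in those expressing it. Results differ between labs, so check whether your heterozygotes actually lose length.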